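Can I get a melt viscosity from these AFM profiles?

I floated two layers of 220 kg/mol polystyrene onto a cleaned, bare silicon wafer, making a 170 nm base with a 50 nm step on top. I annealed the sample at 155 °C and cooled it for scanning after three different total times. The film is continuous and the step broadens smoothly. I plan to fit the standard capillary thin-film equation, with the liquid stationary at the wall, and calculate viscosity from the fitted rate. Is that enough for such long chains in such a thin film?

Go ahead with the standard no-slip fit. The fact that settles it is your bare silicon substrate.

The usual analysis goes wrong when the melt slides along a smooth, low-energy coating. For polystyrene above roughly 100 kg/mol on amorphous fluoropolymer, the slip length b plateaus near 300–350 nm even in slow levelling. Its scale is the monomer size times the number of monomers between entanglements, and values of tens of nanometres belong only to short chains. On that coating, a film like yours would level about six times faster, and a no-slip fit would return about a sixth of the true viscosity.

Polystyrene adsorbs to bare silicon, however, and b = 0 is the appropriate condition there. Indeed, samples like yours serve as the reference when slip is measured on other surfaces. You need neither a correction nor a companion sample.

1. Measure the base thickness and step height, and hold both fixed during fitting.

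2. Remove the background tilt from each scan using the flat terraces, then centre the profiles on the step.

3. Plot height against x/t^(1/4), where x is distance across the step and t is total time at the annealing temperature. After the initial transient, the profiles should fall on one curve. If they do not, check your timing and temperature control before fitting.

4. Starting from your measured step, numerically solve ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] for the local thickness h. Adjust only v, the surface tension divided by viscosity, to match the profiles.

5. Confirm that the different times give consistent values of v.

6. Divide the surface tension of polystyrene at 155 °C by v. With surface tension in N/m and v in m/s, the result is the viscosity in Pa·s, which you can report as it stands.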